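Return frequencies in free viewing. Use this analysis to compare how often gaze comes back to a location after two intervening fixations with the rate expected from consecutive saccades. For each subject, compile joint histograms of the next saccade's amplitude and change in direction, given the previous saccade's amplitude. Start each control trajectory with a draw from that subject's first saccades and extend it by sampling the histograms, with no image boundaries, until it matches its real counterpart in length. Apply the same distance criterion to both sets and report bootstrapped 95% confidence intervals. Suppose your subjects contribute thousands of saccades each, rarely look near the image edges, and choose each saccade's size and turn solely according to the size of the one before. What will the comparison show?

If this comparison misled me, I'd look for something the real scanpaths contain that the simulation discards. A return after two intervening fixations depends on three saccade lengths and the two turns between them. Here each length and turn depends only on the preceding length, which is exactly what the conditional joint histograms capture. Chaining them from real first saccades therefore reproduces those three-saccade paths, and matching trajectory lengths equalizes the opportunities to return.

The missing boundaries could matter, because edges turn real gaze back while simulated gaze wanders away, creating an apparent excess of returns. But that requires frequent encounters with edges, and these subjects rarely approach them. Any effect of edges on saccade choice is also excluded by the stated rule.

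Binning could blur the precise combinations that close a loop, even while the simulated histograms looked right. That would require bins that are coarse relative to the return criterion, and thousands of saccades per subject should allow adequate resolution.

I expect real and control return frequencies to agree within sampling error, with a confidence interval for their difference that will usually include zero. Returns may be common, but the comparison will correctly show no excess or deficit beyond what consecutive saccades predict.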